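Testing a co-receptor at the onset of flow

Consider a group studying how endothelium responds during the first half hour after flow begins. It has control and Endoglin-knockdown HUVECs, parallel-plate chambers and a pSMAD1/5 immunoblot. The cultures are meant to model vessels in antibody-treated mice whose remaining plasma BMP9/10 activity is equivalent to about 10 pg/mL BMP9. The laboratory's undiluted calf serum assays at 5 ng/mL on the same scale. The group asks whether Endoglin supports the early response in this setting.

Use the conventional assay, with starvation followed by brief shear in 0.2% serum. Multiplying the serum fraction by its undiluted activity gives 0.002 × 5,000 pg/mL = 10 pg/mL, which matches the animals being modeled.

This design misleads when it stands in for normal blood. ALK1 is half-maximally activated near 50 pg/mL BMP9, and normal circulating levels lie well above that. Dilute serum then exaggerates the need for a ligand-capturing co-receptor, and the proper test uses unstarved cells in 20% serum, sampled early and after a day. Here, however, the mice themselves are short of ligand and the question concerns only flow onset. Rich medium could conceal the very dependence under study.

The procedure is as follows.

1. Bring both cultures to confluence in M199 containing 20% fetal calf serum, heparin and endothelial growth supplement, and verify Endoglin depletion.
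2. Withdraw serum and supplement for four hours.
3. Transfer all slides to 0.2% serum from the assayed lot.
4. Shear for 30 minutes at 1 or 30 dyn/cm², holding matched slides static for the same time.
5. Lyse promptly, blot for pSMAD1/5, and normalize to total SMAD1 or a loading control.
6. Compare induction over static between knockdown and control at each shear, using independent repeats. ID3 and EDN1 transcripts can provide corroboration.

Control cells should show more pSMAD1/5 at high shear than at low shear in this short assay, and knockdown is expected to blunt the induction. Such a result can be read directly as evidence that Endoglin supports the acute response at this ligand level.

Report the ligand concentration and duration with the conclusion. The assay does not establish what prolonged flow does in low serum, and whether the mouse vessels behave like the cultures must be checked in the vessels themselves.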